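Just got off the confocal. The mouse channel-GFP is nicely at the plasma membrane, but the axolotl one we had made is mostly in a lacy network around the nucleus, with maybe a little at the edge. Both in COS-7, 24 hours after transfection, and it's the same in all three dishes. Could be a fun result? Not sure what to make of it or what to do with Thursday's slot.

That lacy network sounds like endoplasmic reticulum, and my best bet is that the axolotl channel folds poorly at 37 °C, about 20 degrees above the animal's usual temperature. It could be fun, but ER retention is common with foreign channels.

1. Test temperature and timing first. Transfect both constructs on Tuesday, then move half the dishes to 28 to 30 °C on Wednesday morning. Improvement only in the cooler dishes suggests folding, while improvement at both temperatures suggests slow export.
2. The construct may be at fault. Synthesis copies any database error, and a few wrong residues could impair folding. Before Thursday, align the protein with independent axolotl transcript sequences and related species, looking for a truncated or misannotated end, mismatches beside a gap, lost cysteines or new prolines. If both contradict your version, correct it and retest. Also compare the tag and linker with the mouse version. Moving GFP can uncover a masked export signal.
3. Expression may be too high. Include a dish with a quarter of the DNA, topped up with empty vector.
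4. A partner may be missing. If this family uses auxiliary subunits, cotransfect the axolotl one.

On Thursday, image live with ER-Tracker Red and far-red wheat germ agglutinin, added just before imaging, and compare cells of similar brightness. COS-7 edges are so thin that ER can pass for surface signal.

If it stays inside, try Xenopus oocytes at 18 °C. Retention there too, with the sequence confirmed, would make mouse and axolotl tail swaps worthwhile, along with staining axolotl tissue to see where it normally lives.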